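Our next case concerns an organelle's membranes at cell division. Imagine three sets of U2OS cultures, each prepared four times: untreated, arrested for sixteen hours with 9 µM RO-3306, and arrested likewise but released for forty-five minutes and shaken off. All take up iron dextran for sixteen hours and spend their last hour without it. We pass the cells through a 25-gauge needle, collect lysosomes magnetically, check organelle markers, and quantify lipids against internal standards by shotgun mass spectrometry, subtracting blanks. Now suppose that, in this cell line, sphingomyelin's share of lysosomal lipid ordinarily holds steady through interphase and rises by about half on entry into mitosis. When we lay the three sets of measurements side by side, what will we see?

Magnetic lysosome isolation is ordinarily applied to interphase cells. It relies on active endocytosis, delivery of iron to lysosomes, and cell breakage that spares those organelles. Mitotic cells reduce fluid uptake, but these cells load before mitosis, while RO-3306 is accumulating them in G2. Their lysosomes remain intact and keep their cargo through division. Rounding and nuclear envelope breakdown could alter breakage or carryover, but yield alone does not change a lipid's share, and the markers would reveal substantial contamination.

Iron dextran could perturb lipids or select a subset of lysosomes. However, all three sets receive the same loading and chase, and the two arrested sets differ only in the final release and shake-off. To create or erase a 50% change, the cargo would need a large effect specific to that brief interval, which is unlikely.

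Forty-five minutes allows released cells to enter mitosis, and shake-off enriches those that have. Untreated cultures contain roughly 3–5% mitotic cells, enough to raise their average by only about 2%.

The untreated and G2-arrested sets should therefore show similar sphingomyelin shares, while the shake-off set should be about 1.5 times as high, or slightly less if some interphase cells come along.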